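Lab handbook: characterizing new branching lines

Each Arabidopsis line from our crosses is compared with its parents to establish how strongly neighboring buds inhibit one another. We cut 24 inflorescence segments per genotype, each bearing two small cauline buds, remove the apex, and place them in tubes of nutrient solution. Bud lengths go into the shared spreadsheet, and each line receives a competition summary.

1. Record both lengths daily for 10–12 days, or about 19 for slow lines. Final lengths cannot distinguish buds that grew together from a suppressed bud that caught up after the leader stopped.
2. Score buds as active above roughly 2.5 mm/day, checking this cutoff against your curves. Report the percentage of active explants and analyze only those, since two dormant buds also look equal.
3. **Plot each explant's daily path, top length versus bottom length, before drawing conclusions.** Diagonal paths suggest weak competition, and paths along an axis show dominance. A sharp bend from axis toward diagonal shows sequential growth.
4. Tally these patterns by genotype, and verify on time curves that second buds started as leaders slowed. Handovers can be common enough to shift a line's mean.
5. Calculate RGI (relative growth index) as longer/combined length. Use the endpoint if handovers are absent. Otherwise show RGI over time, because catch-up erases earlier dominance.
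6. List the longest bud's lag and peak rate separately, because slowness does not establish competition.
7. Run one-node controls to reveal delay or arrest without a competitor.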